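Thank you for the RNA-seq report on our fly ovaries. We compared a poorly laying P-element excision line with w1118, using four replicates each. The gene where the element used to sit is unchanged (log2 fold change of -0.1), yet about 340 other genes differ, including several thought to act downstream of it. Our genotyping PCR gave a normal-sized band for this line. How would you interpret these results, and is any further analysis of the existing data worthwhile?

My best bet is genetic background. Unless w1118 is the insertion's actual parent, 340 differences between strains is unsurprising. Poor laying can also change ovary composition through retained mature eggs, shifting apparent downstream genes. However, normal expression and a normal-sized band do not establish a precise excision. An excision line can carry an indel of a few bases a kilobase or two from the site, disrupting the gene without lowering its RNA. How often this happens is unknown. A second-site mutation also remains possible.

The existing data are worth four checks:

- Inspect reads across the whole gene for small indels, altered splicing or a shifted start. Do this first, since neither gene-level counts nor band size excludes a frameshift.
- Look for coordinated changes in chorion, vitelline membrane and other stage-specific genes, which would indicate different ovary composition.
- Call variants and map the changed genes. Many strain differences, especially around those genes, support a background effect.
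- Test whether the proposed targets are overrepresented and move in the predicted direction, as several could appear by chance.

At the bench, sequence the whole gene and at least 2 kb on each side of the site, using the parental insertion stock to distinguish new lesions from polymorphisms. Count eggs from females carrying the excision over a deficiency, alongside an independent precise excision over the same deficiency. Poor laying specific to your line implicates the locus, while normal laying points elsewhere. I would postpone more RNA-seq until you have that result and a matched control.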